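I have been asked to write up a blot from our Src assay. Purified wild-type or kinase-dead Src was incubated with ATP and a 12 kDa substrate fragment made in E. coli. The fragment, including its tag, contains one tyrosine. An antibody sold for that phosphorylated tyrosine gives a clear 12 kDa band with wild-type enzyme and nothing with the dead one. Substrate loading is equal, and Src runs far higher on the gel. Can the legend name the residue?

A kinase-dead control removes phosphorylation at all of the kinase's target sites together. That matters when a band contains several candidate tyrosines, as with bacterial DYRK1A, where the phospho-HIPK2 (Tyr361) antibody still binds after Tyr321 is replaced by phenylalanine. My fragment has just one tyrosine, though, and autophosphorylated Src runs elsewhere. There is no other phosphotyrosine in this band for the antibody to bind, so the usual reading holds. I will name the antibody and write that Src phosphorylates the fragment at that residue in vitro.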